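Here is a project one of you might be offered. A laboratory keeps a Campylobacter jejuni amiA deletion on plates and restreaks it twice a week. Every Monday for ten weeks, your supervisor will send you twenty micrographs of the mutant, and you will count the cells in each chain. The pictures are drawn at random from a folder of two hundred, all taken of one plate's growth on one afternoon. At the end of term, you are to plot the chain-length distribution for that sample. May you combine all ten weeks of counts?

Yes, you may. Some of you hesitated, and I can guess why. When this mutant is carried from plate to plate, its growth picks up, and about five transfers are enough for the longest chains to disappear. We have that from people's observation of cultures and images, without a tally behind it, but it is good reason to keep early and late cultures apart in an analysis. If you were photographing a fresh plate each Monday, a pooled histogram would blend a severe state with a milder one.

Now look at where your pictures come from. Every cell was photographed on the same afternoon, from the same plate. No transfer separates the cells you count in week one from those you count in week ten. Whether the living culture changes through protein expression or through selection of variants, it cannot alter a saved image. Your weekly batches are simply random portions of one data set, and that data set is what you were asked to describe.

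So put the counts from all two hundred pictures together and draw one histogram.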